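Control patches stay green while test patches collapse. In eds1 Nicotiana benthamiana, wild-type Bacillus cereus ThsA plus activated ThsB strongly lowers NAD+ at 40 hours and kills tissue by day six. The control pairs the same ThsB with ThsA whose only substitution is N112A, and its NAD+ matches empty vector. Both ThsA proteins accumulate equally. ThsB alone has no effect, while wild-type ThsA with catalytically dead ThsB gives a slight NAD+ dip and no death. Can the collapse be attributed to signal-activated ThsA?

Yes, the usual interpretation holds. A mutant control needs extra scrutiny when its substitution lies in the SLOG pocket, because that domain appears to keep the enzyme restrained as well as detect the signal. Such a mutant can become active by itself. Here the only change is N112A, which disables catalysis and leaves the SLOG domain intact, so that concern does not arise.

Proceed with the ordinary comparisons across independent plants. Compare wild type with N112A in the presence of activated ThsB to show that depletion and death require ThsA catalysis. Equal accumulation rules out missing protein as the reason the control survives. Then compare active with dead ThsB in the presence of wild-type ThsA to show dependence on signal production. The ThsB-only patch establishes that the producer is harmless at this dose.

The slight dip with dead ThsB is the expected basal activity of ThsA, and partial NAD+ loss need not kill tissue. Report the result as signal-dependent ThsA activation. No additional constructs are needed.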